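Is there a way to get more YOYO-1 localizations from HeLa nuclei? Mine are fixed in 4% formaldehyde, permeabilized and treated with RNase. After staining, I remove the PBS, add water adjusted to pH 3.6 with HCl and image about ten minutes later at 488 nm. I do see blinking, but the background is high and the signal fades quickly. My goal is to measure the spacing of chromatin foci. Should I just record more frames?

Recordings like yours arise when the pH drops all at once. Acid darkens most of the dye and allows single flashes, probably as DNA locally melts and reforms, but a sudden drop gives haze, few events and rapid bleaching. It also shrinks fixed nuclei by roughly 40% in volume within ten minutes, although low salt would suggest swelling. Neighboring foci can end up some 50 nm closer, and extra frames cannot undo that.

The important change is to reach the low pH slowly.

1. Stain fresh samples with about 12 nM YOYO-1 for 45–60 minutes to label the center of each nucleus, and wash.
2. Make up PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, and immediately seal the cells in it. It consumes oxygen and gradually generates gluconic acid. An aged batch has already turned acidic, and pyranose oxidase will not lower the pH.
3. Leave the chamber for three to five hours, measuring pH in a matching one. Expect a value below 4 after about three hours and near 3.7 by five.
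4. Acquire at 1–2 kW/cm² when brightness has dropped to about 20% and the flashes are well separated.
5. Verify preservation using cells given a 12-minute EdU pulse and labeled with a spectrally separate dye after fixation. Compare volumes, focus counts and nearest-neighbor centroid distances in 3D confocal stacks of the same nuclei before and after. Detecting about 10% fewer foci is typical and nudges distances upward, so a small rise does not establish swelling. This check cannot vouch for the finest scales.

For your existing files, estimate the imaged volume as 0.6 times the PBS volume V, giving a density of N/(0.6 × V) for N localizations, and say which volume you used. That factor is only a starting estimate from scant data on one cell line. It does not apply to slowly acidified samples, and rescaling will not reliably recover your spacings.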